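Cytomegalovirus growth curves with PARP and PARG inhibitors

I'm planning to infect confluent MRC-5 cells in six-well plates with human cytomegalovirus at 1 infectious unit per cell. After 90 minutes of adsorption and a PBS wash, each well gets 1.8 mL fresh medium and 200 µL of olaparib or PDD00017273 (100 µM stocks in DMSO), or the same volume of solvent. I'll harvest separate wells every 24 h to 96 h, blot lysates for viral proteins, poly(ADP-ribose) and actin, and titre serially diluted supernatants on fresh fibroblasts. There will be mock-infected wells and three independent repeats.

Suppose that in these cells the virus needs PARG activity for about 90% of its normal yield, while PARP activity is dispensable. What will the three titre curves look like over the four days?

Cytomegalovirus needs living, metabolically active fibroblasts for the roughly three days it takes to release substantial progeny, and these cells tolerate prolonged DMSO exposure only up to about 0.5–1%. Adding 200 µL to 1.8 mL gives the intended 10 µM drug, but also 10% DMSO, which will severely damage or kill the monolayers within a day or two.

All three curves will therefore stay near or below the residual inoculum level, hiding the PARG requirement. Mock-infected wells receiving solvent will deteriorate too.

Use 2 µL of 10 mM stocks in 2 mL instead, giving 0.1% DMSO. Solvent and olaparib titres should then rise together from about 48–72 hours, with PDD00017273 ending roughly tenfold lower.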